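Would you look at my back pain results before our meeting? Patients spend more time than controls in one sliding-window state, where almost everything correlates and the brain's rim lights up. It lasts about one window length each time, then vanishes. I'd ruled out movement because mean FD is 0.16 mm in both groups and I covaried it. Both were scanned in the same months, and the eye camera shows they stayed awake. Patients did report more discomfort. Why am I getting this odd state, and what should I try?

That state is most likely brief movement, perhaps patients shifting from discomfort. One jolt contaminates every window containing it, so it lasts one window length, and the bright rim is characteristic. Rare jolts and steady jitter can give the same mean FD, so covarying it doesn't rule this out. Sighs or breath holds are the runner-up.

Before the meeting, align state onsets with framewise FD, DVARS and carpet plots. Sharp spikes entering the window indicate movement, while slower grey matter waves suggest breathing. Compare the groups' FD spread, skewness and maximum too.

Censor frames above 0.3 mm, plus one before and two after, before filtering. Drop windows losing over 20% and recluster. For breathing, add respiratory or global signal regression. If too little survives, use static connectivity, covarying several principal components of FD's size, spikiness, spectrum and autocorrelation.

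If the state disappears with this censoring but survives removing random frames, I'd present it as artefact.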